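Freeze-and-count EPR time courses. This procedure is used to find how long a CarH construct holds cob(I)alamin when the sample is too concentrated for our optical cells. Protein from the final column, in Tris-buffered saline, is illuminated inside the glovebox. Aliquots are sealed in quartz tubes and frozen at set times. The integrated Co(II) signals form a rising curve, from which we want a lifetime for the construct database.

The curve arises as EPR-silent Co(I) turns into Co(II) in the liquid before freezing, so its rate reflects the solution as well as the construct. Tris gives faster conversion than phosphate, even anaerobically.

1. Exchange half the protein fully into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5. Dilution alone carries Tris over.
2. Freeze parallel series from both buffers, because repeating one series cannot expose a buffer effect. Match pH, ionic strength, temperature, degassing and illumination so that these cannot explain a difference.
3. If growth is exponential, fit S(t) = S∞ − ΔS·exp(−kt) and calculate the half-life, ln(2)/k, to compare the series.
4. If they differ, add Tris back to phosphate samples. Acceleration with concentration points to that component.
5. Look for a superoxo signal, which indicates air. Lasting Co(II) makes a large leak unlikely without excluding trace oxygen.
6. Enter each half-life with its buffer, concentration, pH and temperature. Mark the phosphate value as a lower bound, since phosphate is only presumed more inert and few conditions have been examined.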